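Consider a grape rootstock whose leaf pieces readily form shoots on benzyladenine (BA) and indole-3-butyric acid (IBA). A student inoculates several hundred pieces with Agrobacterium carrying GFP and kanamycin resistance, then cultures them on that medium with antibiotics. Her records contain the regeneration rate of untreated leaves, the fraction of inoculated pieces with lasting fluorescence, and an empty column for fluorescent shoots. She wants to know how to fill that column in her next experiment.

A transgenic shoot requires transformed tissue to persist and then regenerate. Its probability per explant is p = t × r, where t is the chance of persistence and r is the chance that such tissue forms a shoot under selection.

Fluorescence estimates t. Untreated leaves do not estimate r, because they experience neither infection nor selection. If r is nearly zero, increasing t achieves little. She must therefore compare media by p itself, counting independent fluorescent shoots per inoculated explant under selection.

Since r can differ between related auxins and peak narrowly, she should test both indole-3-acetic acid (IAA) and IBA at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, crossed with BA at 1.5–3.0 mg/L in steps of 0.5. Since r covers the whole path to a shoot, each combination must continue from preculture through shoot formation.

Finally, n explants all fail with probability (1 − p)^n, which is about 5% when n = 3/p. A 2% rate thus needs 150 per treatment. With fewer leaves, she can test around 2.5 mg/L BA and 0.4 mg/L IAA, a tentative optimum from one cultivar.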